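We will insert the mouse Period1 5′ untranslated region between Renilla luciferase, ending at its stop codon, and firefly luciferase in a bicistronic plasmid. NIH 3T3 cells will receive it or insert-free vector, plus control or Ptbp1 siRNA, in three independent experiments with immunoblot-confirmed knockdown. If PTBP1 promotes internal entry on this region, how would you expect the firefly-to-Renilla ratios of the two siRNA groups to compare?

Firefly light reports active enzyme, however its translation began, so ribosomes continuing from Renilla could in principle mimic internal entry. However, stop-codon readthrough is typically well below 1% and would also need an open, in-frame path through the insert. Reinitiation after a full-length coding sequence is likewise inefficient. The insert-free vector gives an approximate measure of this background, which would have to be both substantial and PTBP1-dependent to change the comparison. That is unlikely.

A cryptic promoter or splice acceptor in the insert could also yield firefly signal, and PTBP1 does regulate splicing. This would warrant transcript analysis or reporter RNA transfection before claiming internal entry from the ratios alone, but nothing given suggests that it would reverse the predicted effect. Without internal entry or such transcripts, the insert would read near the empty vector under both siRNAs.

If PTBP1 promotes internal entry, the Period1 construct should give a lower firefly-to-Renilla ratio with Ptbp1 siRNA than with control siRNA, through reduced firefly activity with Renilla roughly unchanged. The fall will probably be partial, since some PTBP1 remains, while the insert-free ratio should stay low and similar in both groups.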